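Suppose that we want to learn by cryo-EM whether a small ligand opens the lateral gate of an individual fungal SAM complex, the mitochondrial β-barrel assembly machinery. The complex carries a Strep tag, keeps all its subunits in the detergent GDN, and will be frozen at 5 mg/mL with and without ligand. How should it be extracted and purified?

The usual fear, that detergent will dismantle the complex, is answered by its integrity in GDN. More significant is that we are removing a protein from a membrane that restricts how it meets its neighbours. Once free to tumble, such proteins can join through exposed surfaces in unnatural orientations, and the contact may affect their shape.

In SAM those surfaces are the barrel's edge strands. Two copies join, one upside down, with their gates open. The ligand-free control could therefore look open already, hiding the very change we seek, while discarding the pairs would waste material.

Including 200 mM arginine from solubilization through affinity elution favours single complexes, probably by weakening nonspecific contacts. Working cold, suspend membranes at 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Check the pH, add 2% GDN and extract overnight. Wash and elute from Strep-Tactin with the same arginine concentration and 0.02% GDN, then omit arginine for size exclusion. Before adding ligand, compare the concentrated sample with an arginine-free preparation on blue-native PAGE, expecting fewer dimers but some survivors.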